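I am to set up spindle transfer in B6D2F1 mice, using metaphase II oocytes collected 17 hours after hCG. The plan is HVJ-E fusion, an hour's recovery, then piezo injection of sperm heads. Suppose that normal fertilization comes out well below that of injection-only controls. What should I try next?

The reconstructed cells go through a lot before I ask anything of them, and living cells respond even to procedures that we consider gentle. Tissue dissociated on ice for RNA sequencing still turns on stress genes, which then pass for its natural state.

HVJ-E is my supposedly gentle option, but aspiration and fusion can still activate an oocyte, probably by letting calcium in. Some spindles could reach anaphase before any sperm is present. I might write those oocytes off as damaged and lengthen the recovery, giving meiosis still more time to run.

I'll try reversing the order instead. Working in small groups, I'll inject intact recipients away from the spindle, move them directly into 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse at once and wash well. That can bring fertilization near control levels, though other labs' findings are mixed. I'll therefore compare orders within sessions, using about 80 age-matched oocytes each, and stain tubulin and DNA in extra transfer-first oocytes just before injection. If I'm right, some should already have left metaphase.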